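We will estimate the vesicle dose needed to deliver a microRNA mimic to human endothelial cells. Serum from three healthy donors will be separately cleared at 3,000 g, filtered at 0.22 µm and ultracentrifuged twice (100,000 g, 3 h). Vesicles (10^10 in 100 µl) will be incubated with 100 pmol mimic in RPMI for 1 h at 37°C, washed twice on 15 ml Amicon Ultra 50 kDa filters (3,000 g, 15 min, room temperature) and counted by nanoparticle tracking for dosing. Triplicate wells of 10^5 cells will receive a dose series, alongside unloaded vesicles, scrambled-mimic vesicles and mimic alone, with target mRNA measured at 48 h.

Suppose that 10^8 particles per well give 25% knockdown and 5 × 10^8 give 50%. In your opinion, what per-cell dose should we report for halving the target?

The dose depends on what was counted and when. Ultracentrifugation, warm incubation and filter washing can aggregate or rupture vesicles, and a large membrane can adsorb much of a small sample. Losing half would cause a twofold error if dosing relied on the starting 10^10 particles. Here, however, counting follows washing, so those losses reduce yield without inflating the stated dose. Substantial aggregation would also appear in the tracking size distribution.

The filter may retain some free mimic, since a rigid duplex of about 14 kDa need not pass freely through a nominal 50 kDa membrane. To change the reading, that carryover would have to silence the target on its own. Naked duplex RNA enters the cytoplasm poorly, RPMI contains no transfection reagent, and the mimic-alone wells test this route. Unloaded and scrambled vesicles cover effects of native cargo and residues from handling.

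Serum pellets also contain lipoproteins and protein aggregates that pass a 0.22 µm filter and are counted alongside vesicles. Their share may be appreciable, but it does not alter the measured potency of this preparation, provided the unit is tracked particles added.

With knockdown measured against inactive controls, the dose to report is 5 × 10^8 divided by 10^5, or about 5,000 particles per cell for 50% knockdown at 48 h. The lower dose, 1,000 per cell for 25%, is consistent with an ordinary saturating response, and no extrapolation is needed. The figure describes particles added per plated cell under these conditions.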